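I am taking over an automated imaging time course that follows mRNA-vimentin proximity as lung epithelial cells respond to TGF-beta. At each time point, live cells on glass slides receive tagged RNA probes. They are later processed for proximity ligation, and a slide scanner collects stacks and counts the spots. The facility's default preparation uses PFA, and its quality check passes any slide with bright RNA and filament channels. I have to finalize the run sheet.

Most people would accept the PFA default, but it can lose vimentin ligation signal on slides that pass every brightness check. My probes bind before fixation, so the protein should govern this choice. After 15 minutes of recovery, I will use cold methanol for 10 minutes and acetone for 2. Since the benefit is not broadly established, I will first scan about 30 cells per fixative, twice, with untagged-probe and filament-disruption controls for each. I will choose by specific spots per unit probe volume, provided RNA and filaments are retained.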